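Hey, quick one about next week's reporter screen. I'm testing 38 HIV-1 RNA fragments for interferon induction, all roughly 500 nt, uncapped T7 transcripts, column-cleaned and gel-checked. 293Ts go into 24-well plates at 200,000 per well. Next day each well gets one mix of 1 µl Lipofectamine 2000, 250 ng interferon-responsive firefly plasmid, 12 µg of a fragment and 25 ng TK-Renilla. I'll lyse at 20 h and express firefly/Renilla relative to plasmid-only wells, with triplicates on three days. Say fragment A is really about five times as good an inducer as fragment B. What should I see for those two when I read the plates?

Let's add up what goes into one tube: 12 µg RNA plus 0.275 µg DNA, against 1 µl Lipofectamine 2000. We normally use roughly 2 to 3 µl per microgram, so we have around 25 to 35 times too much nucleic acid.

Could the RNA alter transfection and distort Renilla? A modest change would cancel in the ratio, since both plasmids travel together. Here, though, RNA makes up about 98% of the cargo and overwhelms the lipid's positive charge. We get mostly uncomplexed nucleic acid and negatively charged particles that enter cells poorly, so delivery of both reporters collapses. Our plasmid-only wells transfect normally and are no longer a comparable baseline. RNA-triggered translational shutdown could lower Renilla further, but failed delivery comes first.

So we shouldn't expect a dependable fivefold difference. Both A and B will probably give firefly and Renilla near background, with erratic ratios, while plasmid-only wells show healthy Renilla. Let's check whether 12 µg was meant to be 12 ng. Before screening, we should titrate roughly 10 to 200 ng RNA with lipid matched to total cargo, ideally delivering the reporters a day earlier, and choose a dose that preserves raw Renilla without saturating induction.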